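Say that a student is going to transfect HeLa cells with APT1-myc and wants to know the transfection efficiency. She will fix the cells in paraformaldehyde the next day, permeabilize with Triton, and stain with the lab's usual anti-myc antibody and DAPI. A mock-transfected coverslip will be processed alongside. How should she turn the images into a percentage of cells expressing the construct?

Start with where each signal comes from. DAPI marks every nucleus, giving the total number of cells, N. Fluorescence in the myc channel is background plus antibody bound to the tag. Mock-transfected cells have no construct, so they show the background alone.

It follows that a cell clearly brighter than the mock cells expresses the construct. If there are P such cells, the efficiency is 100 × P / N percent.

Now ask whether the preparation undermines P. Triton staining can miss APT1 when an anti-APT1 antibody is used to find the endogenous protein. Experience differs across labs, which is why that task calls for comparing Triton with SDS and heat retrieval in control and depleted cells. This student is detecting myc on an introduced protein. Neither endogenous APT1 nor its location enters either term of the formula, so her ordinary protocol is the right one.

She should image random fields on both coverslips at the same exposure, set the threshold just above the mock cells, and report 100 × P / N.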